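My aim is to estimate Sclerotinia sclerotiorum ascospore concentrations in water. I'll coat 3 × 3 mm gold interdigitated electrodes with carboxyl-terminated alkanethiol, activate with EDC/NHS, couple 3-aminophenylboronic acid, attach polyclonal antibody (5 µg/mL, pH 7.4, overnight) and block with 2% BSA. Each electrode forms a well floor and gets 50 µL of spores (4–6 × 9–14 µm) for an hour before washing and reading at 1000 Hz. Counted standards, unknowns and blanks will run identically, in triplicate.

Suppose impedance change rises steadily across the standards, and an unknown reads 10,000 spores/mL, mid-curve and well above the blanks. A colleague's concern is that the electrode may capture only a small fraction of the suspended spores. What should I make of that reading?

Take the reading as about 10,000 spores/mL, with the uncertainty given by the triplicates and the calibration fit. Incomplete capture does not call for a correction.

The concentration comes from comparison with counted standards that have the same electrode chemistry, volume, incubation and wash. Whatever fraction is captured is already built into the curve. If the surface retains one spore in five, it does so for both the standard at 10,000 spores/mL and an unknown at that concentration, and they give the same signal. To bias the estimate, capture would have to differ between standards and unknowns, and nothing in these identically handled water suspensions suggests that it does.

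Could so few spores be caught that the signal is mostly chance? At this concentration, 50 µL contains about 500 spores. The electrode is the floor of a well only a few millimetres deep, and spores of this size settle at very roughly several millimetres per hour, so many should reach it. Even 10% retention would leave about 50, with counting variation of roughly 14% per electrode, or 8% for the mean of three.

Poor capture would mainly raise the detection limit. The steadily rising standards and a mid-curve signal well above the blanks show that enough spores are retained in the range being used. Report approximately 1 × 10⁴ spores/mL with its calibration interval.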